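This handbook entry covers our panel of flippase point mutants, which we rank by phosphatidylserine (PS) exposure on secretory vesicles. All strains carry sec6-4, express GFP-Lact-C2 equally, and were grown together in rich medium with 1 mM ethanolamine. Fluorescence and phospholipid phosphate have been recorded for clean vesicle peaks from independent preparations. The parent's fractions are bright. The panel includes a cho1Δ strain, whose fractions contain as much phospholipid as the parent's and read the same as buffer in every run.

1. Divide each mutant's buffer-blanked fluorescence per phospholipid by the parent's, and report that as relative exposure. This ratio misleads when vesicles lacking PS still fluoresce, as they can strongly after growth in synthetic medium. Here the cho1Δ vesicles, which contain no PS, read the same as buffer, so there is nothing further to subtract.

2. Use the peak and the same neighbouring fractions for every strain, so that you compare equivalent membranes.

3. Work out the ratio within each independent preparation, then rank the mutants by their means and give confidence intervals. Fractions from one gradient are not independent replicates.

4. Take the size of each drop at face value. Assuming that the probe responds linearly, a mutant at three-quarters of the parent's signal retains about three-quarters of its exposed PS.

5. Measure total vesicle PS before calling a low value a flipping defect, because reduced supply would also dim the vesicles.

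6. Check the cho1Δ reading again if the medium changes, since it applies only to these growth conditions.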